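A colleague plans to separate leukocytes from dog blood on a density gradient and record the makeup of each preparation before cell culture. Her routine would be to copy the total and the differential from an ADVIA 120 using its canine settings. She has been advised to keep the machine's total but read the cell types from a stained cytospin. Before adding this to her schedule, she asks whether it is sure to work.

Yes, in the respect that matters: a cytospin identifies cells by appearance, so weak peroxidase staining cannot turn a neutrophil into a monocyte on the slide. The advice grew out of hands-on use with separated fractions, and no numerical comparison stands behind it. Her precision will depend on readable slides and on how many cells she counts.

Her original routine carries a specific risk. When human leukocytes are isolated with dextran or Histopaque, the neutrophils give a reduced peroxidase signal and the ADVIA 120 reports some as monocytes. Their nuclear pattern in the baso channel is unchanged, as is the total count. Canine cells may behave similarly, but the effect is established only for human ones.

I recommend that she proceed in this order.

1. For the first few dogs, she should compare the automated differential on fresh whole blood with a smear. Any discrepancy needs resolving before she can judge the effect of separation.
2. She should isolate the cells as planned, run each suspension at the intended sample age and save the total and the peroxidase plot.
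3. From the same suspension, she should prepare a cytospin, apply a Pappenheim stain and classify several hundred cells. A precise monocyte percentage will need more.
4. She should compare the two differentials, allowing for counting error, and look for movement of the neutrophil cloud.

A monocyte surplus with a neutrophil deficit that appears only after separation shows that her preparations have the problem, without explaining why. She should then continue with slides and avoid any fixed correction. If blood and suspension both agree with microscopy to the precision she needs, and the cloud has not moved, she can return to the automated differential for that protocol and sample age. Until then, she should record the machine's total and the cytospin's composition.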